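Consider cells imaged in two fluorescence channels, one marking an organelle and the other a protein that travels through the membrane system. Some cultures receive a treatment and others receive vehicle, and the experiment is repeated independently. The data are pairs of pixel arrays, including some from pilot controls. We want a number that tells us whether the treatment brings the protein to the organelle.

Inspect intensity profiles across the organelle under every treatment, and if any show offset peaks, measure proximity in all conditions. Where peaks coincide throughout, overlap suffices.

The reason lies in how the image forms. A protein on a vesicle emits light from the vesicle's position. If that vesicle stops beside the organelle, most of the light can land outside the organelle mask. The inside intensity I then barely changes, and neither does overlap. Meanwhile, the intensity R of a surrounding ring grows, so I/R falls even though protein has arrived.

A useful score must therefore reward sharing a neighborhood. Suppress noise with a median filter, remove broad background with a top-hat filter, and threshold both channels. Represent the neighborhood by a sliding square containing m organelle pixels, p protein pixels and u pixels in their union.

The factor min(m/p, p/m) measures how evenly the two are represented, wherever they lie in the square. The factor (m + p)/(2u) runs from 0.5 for disjoint masks, where u = m + p, to 1 for identical masks. Multiplying gives:

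S = min(m/p, p/m) × (m + p)/(2u).

Equal areas lying side by side thus earn 0.5 where overlap gives nothing. Set S to zero when either channel is absent, average the nonzero values, and compare means from independent experiments.

A tiny square separates true neighbors, whereas a huge one only compares total areas. Test powers of two from 4 pixels to the cell's width on the pilot controls, and fix the best-separating size before examining new data.

Since S depends on areas and omits single-channel windows, vary the thresholds and count the omissions. Since crowding also creates neighbors, check puncta-to-organelle distances against random placements in the same region. The index has been tested only narrowly, and those distances may do equally well. A higher score supports accumulation nearby without proving contact. A negative finding requires unchanged proximity and evidence that the treatment acted.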